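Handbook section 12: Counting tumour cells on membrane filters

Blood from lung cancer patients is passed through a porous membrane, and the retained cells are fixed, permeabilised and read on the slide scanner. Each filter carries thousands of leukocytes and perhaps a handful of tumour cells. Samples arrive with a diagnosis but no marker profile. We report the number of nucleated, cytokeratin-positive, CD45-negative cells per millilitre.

1. Apply unlabelled mouse IgG1 pan-cytokeratin antibodies (5 µg/mL, 30 minutes), then wash three times. Avoid direct conjugates, which even when pooled can miss roughly nine-tenths of cytokeratin-poor cells.
2. Add Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL, 20 minutes). Several secondaries bind each primary, supplying the missing brightness.
3. Include DAPI and IgG2a CD45-PE in that incubation, then wash three times. An IgG1 CD45 antibody would attract the secondary to leukocytes.
4. Measure recovery with a weakly expressing line, because performance on filters needs local confirmation and bright lines conceal undercounting.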